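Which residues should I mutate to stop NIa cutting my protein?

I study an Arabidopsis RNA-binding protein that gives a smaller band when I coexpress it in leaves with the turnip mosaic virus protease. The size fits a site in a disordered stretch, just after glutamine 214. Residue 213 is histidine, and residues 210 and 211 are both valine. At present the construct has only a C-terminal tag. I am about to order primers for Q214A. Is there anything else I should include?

Order H213A/Q214A as well. Q214A alone may remove one site while creating another.

Positions are counted outward from the cut, with P1 just before it and P1′ just after. This protease strongly prefers valine at P4 and a small P1′ residue, but sometimes accepts an unusual P1. In Q214A, valine 210 could act as P4 and your new alanine as P1′, allowing a cut after histidine 213.

1. Write out the mutant from residue 207 to 217, which covers P8 to P3′. Slide the cut one and two residues in each direction.

2. Flag every register with valine at P4 and alanine, serine, glycine or threonine at P1′, even if P1 is not glutamine. Asparagine at P6 or a basic P2 adds suspicion.

3. With nothing flagged, a single substitution would be reasonable. Your upstream register is flagged, so change both 213 and 214 to alanine and scan again for new matches. The valine and alanine spacing you already found remains, but the histidine that would serve as P1 is gone.

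4. Add an N-terminal tag, since one fragment may barely accumulate. Run wild type and both mutants side by side, each with active and inactive protease.

5. Score resistance by the absence of fragments. Q214A could leave a stronger full-length band and still be partly cut.

6. Express the expected fragments separately as size markers. A gel cannot distinguish cuts one residue apart, so use terminal sequencing or mass spectrometry if you need the exact bond.

The evidence is thin. It comes from one ectopically expressed protein, the shift was inferred, and the double mutant was made in a slightly longer isoform. Protection has been shown for your protease but not for that of plum pox virus. Changing P2 alone or placing proline at P1′ is untested, and tobacco etch virus protease would need its own scanning rules.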